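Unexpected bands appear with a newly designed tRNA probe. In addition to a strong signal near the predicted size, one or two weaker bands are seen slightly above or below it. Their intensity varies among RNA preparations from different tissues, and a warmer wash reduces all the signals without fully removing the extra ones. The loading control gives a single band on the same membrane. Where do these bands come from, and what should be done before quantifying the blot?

The extra bands are most likely other forms of your tRNA or cross-hybridizing relatives. Higher bands suggest precursors retaining a leader, trailer or intron, while lower ones suggest CCA loss. Both vary with tissue and handling. Surviving a warmer wash favours a closely matched target, although it cannot exclude near-identical tRNAs. The clean loading control argues against general degradation or a gel fault.

First, check the probe against your organism's tRNA genes, including mitochondrial ones. Then strip and reprobe with an oligo against another part of the tRNA. Bands that disappear suggest cross-hybridization or a modification blocking the new probe, so redesign around distinguishing bases at unmodified positions. Leader, trailer or intron probes will identify precursors.

Next, rerun samples with and without deacylation (100 mM Tris pH 9, 37 °C, 30 minutes), heating them in formamide and running the gel hot. A band lost only after deacylation was charged tRNA, while one lost in both lanes was probably a conformer. If a band persists on either side, compare freshly extracted, snap-frozen tissue, and sequence the excised band if its identity matters. Position alone cannot exclude trimming, since CCA-less tRNA-Thr from starved trypanosomes runs just above the intact form, though your tRNA may behave differently.

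Quantify unsaturated exposures against the loading control, using the same boundaries in every lane. Sum charged and uncharged forms, report confirmed precursors and trimmed forms separately, and exclude cross-hybridizing bands.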